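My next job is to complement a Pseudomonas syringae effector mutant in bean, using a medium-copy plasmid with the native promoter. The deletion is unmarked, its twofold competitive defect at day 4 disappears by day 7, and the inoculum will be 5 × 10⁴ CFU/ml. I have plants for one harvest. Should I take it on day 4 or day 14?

Scoring a repair as soon as the fault appears makes me pause, because a response that builds slowly gets written off. Rare sugar-binding phages are missed that way, when selection stops at the usual few rounds before they become common enough to find. Plasmid rescue in bean can similarly go unseen until well into the population plateau.

For waiting to uncover anything, though, there must still be a defect to correct. This mutant catches up unaided. By day 14 it would match wild type with a good plasmid, a useless one or none.

So I'll harvest on day 4, while the difference exists. I'll run mutant and complemented mutant separately against wild type at 1:1, with three replicates in each of three experiments, and compare their log competitive indices.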